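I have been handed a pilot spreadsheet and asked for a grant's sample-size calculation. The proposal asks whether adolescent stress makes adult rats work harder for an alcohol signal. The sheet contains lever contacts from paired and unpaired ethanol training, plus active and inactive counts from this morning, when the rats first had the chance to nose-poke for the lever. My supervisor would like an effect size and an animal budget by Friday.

My calculation depends on whether this morning captured conditioned reinforcement at all. For ethanol cues it can stay hidden until later tests, come and go, and involve only the sign-trackers that engaged the lever during training. Required numbers scale with the inverse square of effect size, so underestimating the effect by half would roughly quadruple my budget.

I will request three more daily tests, identical and ethanol-free, making four. Beforehand, I will label sign-trackers and specify corrected contrasts, including one against the other paired rats. For each session I will take active minus inactive pokes and subtract the control mean from the paired mean. A joint model of group, aperture and session will then supply the baseline and variability for simulating plausible stress effects. Picking the best day would exaggerate our power.

I cannot budget brief habituation as a substitute, since first tests can still miss afterward and the exploration account is unconfirmed.

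Experience differs across laboratories, with food cues commonly working in one session and no habituation mentioned. Extending our pilot checks whether one laboratory's ethanol delay applies to us.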